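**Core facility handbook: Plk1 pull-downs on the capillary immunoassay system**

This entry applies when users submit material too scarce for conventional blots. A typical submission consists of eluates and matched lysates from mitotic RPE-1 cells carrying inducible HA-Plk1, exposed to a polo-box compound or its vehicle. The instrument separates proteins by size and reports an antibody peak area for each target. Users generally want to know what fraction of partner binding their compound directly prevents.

1. **Choose PBIP1/CENP-U as the reporter.** Plk1 creates its own docking site on this protein. Users often request BubR1 or Bub1, but these depend on Cdk1, whose activity probably slips when Plk1 is inhibited. Their peaks can shrink by a third to upwards of half with no direct displacement, which exaggerates potency. Adding nocodazole and okadaic acid offers no assurance against this.

2. **Request matching samples with a compound-resistant bait.** These expose losses that do not come from blocking the bait. The mutation must alter a compound contact, as F559D does in the W410/F559 allosteric pocket. Require in vitro proof of both resistance and phosphopeptide binding, because a mutant that cannot dock reveals nothing.

3. **Establish separation of the PBIP1 forms.** Only the slower, phosphorylated species is relevant to the pull-down. Confirm that the antibody detects it and that phosphatase treatment collapses the peak. Use a slab gel if the capillary merges the forms.

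4. **Integrate each form separately in the lysates.** Total abundance says nothing about priming. A smaller phosphorylated peak calls for briefer or milder treatment. This applies even when the resistant control passes, since that bait can sustain priming that wild-type cells lose.

5. **Calculate retention for each bait.** Divide the baseline-subtracted phospho-PBIP1 area by the eluate's HA area to correct for capture. The treated ratio divided by the vehicle ratio is F, and apparent inhibition equals 1 − F.

6. **Compare the baits.** A low wild-type F with a resistant F near 1 supports direct action. Decreases on a fully resistant bait are indirect or off-target. Label the adjusted value, 1 − F(wild type) / F(resistant), as provisional, because its assumption of equal, multiplicative indirect effects has not been tested.

7. **Include a BubR1 capillary for each new project.** This guidance rests on little evidence, and experience elsewhere is mixed. BubR1 retention on resistant bait shows whether the concern applies locally.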